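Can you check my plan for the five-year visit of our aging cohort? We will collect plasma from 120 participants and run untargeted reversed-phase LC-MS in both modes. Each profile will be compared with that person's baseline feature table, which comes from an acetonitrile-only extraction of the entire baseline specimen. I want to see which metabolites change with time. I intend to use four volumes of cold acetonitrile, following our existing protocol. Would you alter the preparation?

Your baseline exists only as data from acetonitrile-only extracts, and that settles the preparation. With no baseline plasma left to extract again, the follow-up has to match it.

For a new, self-contained reversed-phase profiling study, I would bring the plasma to 1% formic acid before precipitation. Plain acetonitrile gives lower average signal in both polarities and poorer reproducibility, mainly in positive mode, and acidifying the extract afterward does not make up the signal. In your cohort, though, acid would be present in every five-year sample and absent from every baseline sample. Any intensity change it caused would be inseparable from five years of aging.

So follow the original protocol exactly, including its sample volume, solvent ratio, chilling time and centrifugation. Use the same chromatography and acquisition settings, randomize the injections, and include blanks and pooled controls prepared like the samples. If the reference material from the baseline runs is available, include it to help align the two periods. Go ahead with plain cold acetonitrile for all 120 participants.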